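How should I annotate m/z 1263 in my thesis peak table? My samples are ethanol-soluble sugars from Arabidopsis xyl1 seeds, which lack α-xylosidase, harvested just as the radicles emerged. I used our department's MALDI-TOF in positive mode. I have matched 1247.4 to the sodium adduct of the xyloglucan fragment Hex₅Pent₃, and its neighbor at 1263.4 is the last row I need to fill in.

Such pairs arise when potassium replaces sodium (+15.974 Da) or when the sugar gains oxygen (+15.995 Da). Routine MALDI-TOF merges the two, and oxidation can be substantial in seeds like yours, so writing "potassium" could erase a real compound.

Request high-resolution negative-mode LC-MS/MS. Unmodified sugar gives [M−H]⁻ at 1223.394, whichever metal it carried in MALDI, while oxidized sugar gives 1239.389. Fragment that ion and look for 1103. This 136 Da loss, replacing the ordinary 120, locates the oxygen on the reducing-end residue. Meanwhile, enter "oxidized sodium adduct, unmodified potassium adduct, or both."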